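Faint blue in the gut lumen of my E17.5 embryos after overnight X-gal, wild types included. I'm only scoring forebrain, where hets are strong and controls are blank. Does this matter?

No, this doesn't matter for your forebrain scoring. By E17.5 the intestine has its own beta-galactosidase activity, and faint blue in the gut after an overnight incubation is a familiar background. Its presence in wild types shows that it is independent of your reporter. The control that counts is wild-type forebrain stained alongside the hets, and since that is blank, you can score these embryos as they are.

For the next litters, I would keep the protocol the same and follow a few routine habits:

- Include a wild-type littermate in each run, with the same fixation and staining time, and photograph it at the same settings.
- Compare against that control before calling any weak signal in the choroid plexus, which can also have endogenous activity.
- Use sections or slices if you need to call a deep region negative, because X-gal penetrates an intact brain poorly at this age.

You would only need to suppress the background if you later wanted to score the gut or show a clean whole embryo. In that case, I would try these in order:

- Raise the rinse and staining buffers to about pH 8 to 8.5. The endogenous activity favors acidic conditions, while the bacterial enzyme still works in this range.
- Shorten the incubation to a few hours, or stain at 30°C instead of 37°C. A strong forebrain signal should tolerate either.
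- Confirm any apparent gut expression with an antibody against bacterial beta-galactosidase or an in situ for lacZ, since neither depends on enzyme activity.

For the current batch, rinse in PBS and post-fix in 4% paraformaldehyde overnight at 4°C so that the color stops developing. If the gut appears in a figure, just note in the legend that faint intestinal staining was also present in wild types.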